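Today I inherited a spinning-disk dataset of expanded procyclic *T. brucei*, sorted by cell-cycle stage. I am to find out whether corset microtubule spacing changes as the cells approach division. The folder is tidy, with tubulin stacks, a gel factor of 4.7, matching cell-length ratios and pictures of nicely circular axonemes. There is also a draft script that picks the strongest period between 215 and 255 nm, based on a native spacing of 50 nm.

That window probably excludes my signal. This corset tends to come out near 300 nm, apparently sixfold, even with those reassuring controls. They describe other structures, which can expand differently, and a spinning disk changes none of that.

I will first Fourier-transform about ten flat corset patches, drawn from all stages, and scan 190–470 nm across the stripes. I need the band whose inverse transform gives back the microtubules and whose removal mostly wipes them out. Its measured mean and spread will set the new window, probably around 240–380 nm. Then I can compare stages.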